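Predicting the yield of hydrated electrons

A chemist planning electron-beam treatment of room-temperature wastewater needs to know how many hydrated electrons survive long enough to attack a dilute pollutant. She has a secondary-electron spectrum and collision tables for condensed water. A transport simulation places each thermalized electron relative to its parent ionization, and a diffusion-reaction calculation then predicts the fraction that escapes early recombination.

Survival depends on starting separation, and therefore on elastic scattering. Amorphous-ice cross sections, even handled properly as isotropic momentum-transfer values, carry electrons too far in the liquid, most of all below 20 eV. Too many then escape. Scaling the table merely fits one energy region.

Draw elastic flight lengths from liquid-derived mean free paths and angles from the companion differential cross sections. Because evidence across laboratories is uneven, verify two distances before computing yields: photoinjection lengths below 2.5 eV, and the 7–8 nm root-mean-square radiolysis separation at 8–14 eV.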